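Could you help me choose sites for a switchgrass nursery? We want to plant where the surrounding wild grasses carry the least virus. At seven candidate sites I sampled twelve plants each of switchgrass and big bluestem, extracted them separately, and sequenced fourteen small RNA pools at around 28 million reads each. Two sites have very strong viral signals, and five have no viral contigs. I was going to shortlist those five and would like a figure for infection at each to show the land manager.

The usual approach is to divide a strong signal by twelve, argue that one infected plant would have been obvious anywhere, and score the other sites as zero. But viral small RNA yield depends on how actively the host silences the virus as well as how much is present. A pool can look negative at your depth when most or all of its plants are infected, so your shortlist could include the worst site.

1. Preserve the remaining individual extracts, because your counts will come from them.
2. Compile candidate viruses from every library and previous surveys nearby. Add recently described regional viruses to your database.
3. Map all libraries to all candidates. Note contigs, coverage and reads per million, which is mapped reads over total reads times one million. A working flag requires two of three criteria: a contig, more than 200 reads per million, and more than 60% coverage. Unflagged viruses may still be present.
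4. Run RT-PCR for each candidate on all fourteen pools, after checking primers against your assemblies. Testing the five apparently clean sites is the step most likely to change your choice.
5. Use positive and negative controls, sequence products to exclude host amplification, and re-extract unexpected positives to check for contamination.
6. Test all twelve plants behind each RT-PCR-positive pool. Compare sites using positives over plants tested, by virus and host, with binomial intervals.
7. Look at read sizes where results conflict. Dense, genome-wide reads of 21–22 nucleotides indicate active silencing, but sparse mixed sizes or a 24-nucleotide peak do not rule out infection.

There is little evidence on how miss rates carry over between hosts, so rely on your own paired results. Treat insect-associated viruses cautiously, since detecting their RNA does not prove replication in grass. For now, tell the manager that small RNA sequencing detected no virus at five sites and that the number infected there is undetermined.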